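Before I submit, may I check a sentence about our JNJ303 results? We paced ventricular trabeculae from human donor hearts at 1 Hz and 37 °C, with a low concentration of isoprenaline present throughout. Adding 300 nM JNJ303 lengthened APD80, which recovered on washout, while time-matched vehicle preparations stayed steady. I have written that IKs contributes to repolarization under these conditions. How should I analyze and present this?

Your sentence is reasonable, and the standard analysis will do. Attribution with JNJ303 goes wrong when the preparation's channel is insensitive to it. In zebrafish, for example, the IC50 on Kv7.1/KCNE1 lies above 100 µM, so prolongation at 10 µM is probably off-target. There you would need to see longer late repolarization and a stronger response after IKr block before naming IKs.

Your trabeculae are human. JNJ303 inhibits human Kv7.1/KCNE1 with an IC50 below about 100 nM, so 300 nM is a sensible blocking concentration and that species mismatch does not arise.

Average about ten steady beats at baseline, during treatment and after washout. Calculate each preparation's change in APD80 and compare it with the vehicle change over the same period. Account for trabeculae that share a donor, either by averaging within donors or by using a mixed model. Present the difference with its confidence interval and a representative set of traces.

State the pacing rate, temperature and isoprenaline concentration beside the conclusion, since adrenergic stimulation increases the contribution of IKs.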